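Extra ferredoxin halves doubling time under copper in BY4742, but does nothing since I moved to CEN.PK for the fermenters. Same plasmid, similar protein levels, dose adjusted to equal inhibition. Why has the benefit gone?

Most likely it's Hap1, a regulator of respiratory genes that is defective in BY4742 but functional in CEN.PK. Extra ferredoxin helps BY's mildly weakened mitochondria under copper, and working Hap1 can mask that benefit, perhaps by providing spare capacity so that something else fails first. Equal inhibition needn't mean the same bottleneck. The strains differ in other ways too, so check:

- Restore HAP1 in BY4742 and see whether the benefit disappears. If it does, ferredoxin could still be a copper target in CEN.PK. Test that with a partial loss-of-function yah1 allele, looking for sensitivity at a dose that barely slows the parent.
- Copper handling, including CUP1 copy number, may differ. Assay aconitase in both strains at your matched doses. If it's spared in CEN.PK, copper is probably acting elsewhere.
- If medium or aeration changed too, that could explain it through copper availability or respiration.

Run both strains and the HAP1-restored BY4742 with both plasmids across several doses in your original conditions first. If rescue returns in CEN.PK, adjust the fermenter conditions. Otherwise, try CUP1 overexpression or adaptive evolution for tolerance in CEN.PK.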